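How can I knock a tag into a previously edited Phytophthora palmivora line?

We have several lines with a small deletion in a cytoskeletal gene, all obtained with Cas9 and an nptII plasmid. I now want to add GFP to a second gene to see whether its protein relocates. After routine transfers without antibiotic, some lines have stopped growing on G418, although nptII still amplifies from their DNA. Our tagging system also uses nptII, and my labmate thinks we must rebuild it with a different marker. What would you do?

Try G418 again, using only a line that has completely lost both resistance and nptII transcript. It seems natural to expect the old copy to reactivate or silence the new one, but in P. sojae a fully silent recipient can give real transformants with negligible background. The real danger is partial silencing, which yields many false positives, and genomic PCR cannot distinguish the two states. The evidence is thin, comes from one strain and does not establish equal transformation efficiency, so validate each P. palmivora recipient.

1. Keep several verified lines growing without drug. Start new lines early, when resistance is most readily lost.
2. Plate them on G418 beside wild type and a resistant line. The P. sojae dose is 50 μg/ml, but confirm what stops your wild type. Reject lines showing even faint growth.
3. Require undetectable nptII transcript by RT-PCR, with actin and a resistant line as controls.
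4. Regenerate protoplasts without plasmid. They must recover well on plain medium and form no colonies on G418. Otherwise, change lines, or subculture further and retest.
5. Introduce the tagging construct with fresh nptII plasmid and select at the same dose. The earlier Cas9 and guide may persist, so make synonymous changes in any original guide site present in the donor.
6. If the no-plasmid plates stay empty, purify the probable transformants through single zoospores and genotype them. Correct replacements may be a minority.
7. Measure the tagged gene's transcript against wild type at its normal stage of expression before imaging. Some loci silence most replacements regardless of marker reuse, while others express normally.

Estimate your rates from a first batch, then calculate colonies to screen as lines wanted ÷ (fraction correctly edited × fraction of those expressing).

Switch to another selection, such as oxathiapiprolin, if background persists or for any line in which nptII itself replaced the target gene.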